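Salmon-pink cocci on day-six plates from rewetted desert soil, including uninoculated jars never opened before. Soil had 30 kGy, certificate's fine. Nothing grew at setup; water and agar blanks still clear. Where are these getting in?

They probably aren't getting in at all, but survived in the soil. Salmon-pink cocci from irradiated desert soil suggest Deinococcus, or possibly Kocuria or Kineococcus. Dry cells can survive a correctly delivered 30 kGy, and a few injured survivors would be missed at setup, then multiply after rewetting. Your unopened jars and clean blanks fit that.

Sequence the 16S gene from a few colonies, and enrich some retained dry irradiated soil in dilute broth. Recovering the same organism would settle it. If you don't, check the jar seals. For this run, count only colonies confirmed as your inoculant by selective plating or PCR.

Next time, preincubate the soil moist for several days and irradiate it moist at about 50 kGy. Even that may not clear Deinococcus, so be ready to autoclave on three successive days, which alters the chemistry more. Either way, hold it moist for two weeks and plate before inoculating, then plate uninoculated jars at every sampling.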